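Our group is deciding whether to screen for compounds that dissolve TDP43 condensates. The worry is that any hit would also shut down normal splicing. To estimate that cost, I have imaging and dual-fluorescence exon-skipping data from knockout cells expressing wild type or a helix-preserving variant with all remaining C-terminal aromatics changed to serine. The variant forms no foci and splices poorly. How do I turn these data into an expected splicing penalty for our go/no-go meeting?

You cannot get that penalty from this pair. Keeping the helix does not protect splicing, because your variant also loses the two tryptophans beside it. These support exon skipping, by an unknown mechanism, even though the protein condenses without them. Charging the whole defect to dissolution could make you abandon a workable screen.

Base the estimate on the smallest substitution that stops condensation.

1. Separate the aromatic types. Change only the most abundant, phenylalanine, to serine throughout the C-terminal disordered segments. Keep the tryptophans, tyrosine and helix. Expect this to block condensation with little loss of skipping.
2. Make a tryptophan-only variant. Droplets accompanied by poor splicing would show that your original construct carries a separate defect.
3. Image the variants at matched nuclear concentrations. If native foci are too small to score, use screening constructs with a fluorescent protein in place of the RNA-binding domains.
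4. Test purified full-length proteins up to 8 micromolar, which exceeds the physiological level of about 5. Do this with and without RNA, since a little RNA can restore slight condensation.
5. Calculate R for each cell as the skipping-dependent signal divided by the constitutive signal, and plot it against tagged protein abundance. Include wild type and both disordered-domain and RNA-binding deletions. Within each abundance bin, estimate the fractional penalty as (wild-type R − phenylalanine-mutant R) / (wild-type R − RNA-binding-deletion R).
6. Repeat the comparison on endogenous exons in stable lines expressing near-physiological amounts. A reporter can make defects look much worse than they are on native targets.

A small penalty argues that visible condensation and splicing can be separated, regardless of your first variant's failure. A large one remains ambiguous. The supporting evidence concerns exon skipping in one cultured line and does not exclude tiny assemblies or neuronal roles. Compounds may also act differently from mutations, so counterscreen every hit for splicing.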